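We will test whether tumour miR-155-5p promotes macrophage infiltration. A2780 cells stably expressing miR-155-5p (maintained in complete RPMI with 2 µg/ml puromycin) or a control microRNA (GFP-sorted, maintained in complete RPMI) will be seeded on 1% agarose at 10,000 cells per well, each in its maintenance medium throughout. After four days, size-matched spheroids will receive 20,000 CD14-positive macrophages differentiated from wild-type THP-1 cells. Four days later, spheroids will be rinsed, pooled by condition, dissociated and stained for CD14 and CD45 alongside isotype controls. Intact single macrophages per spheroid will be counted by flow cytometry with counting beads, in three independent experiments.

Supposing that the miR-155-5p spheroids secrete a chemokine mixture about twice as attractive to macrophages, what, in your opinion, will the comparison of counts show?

Your count responds to macrophages that entered or stuck to a spheroid and then remained intact for four days, so it is worth asking whether survival is equal between the groups. Modest differences in apoptosis caused by tumour secretions would probably not erase a strong recruitment effect, but the media introduce a much larger difference.

Each line stays in its maintenance medium throughout, so only the miR-155-5p wells contain 2 µg/ml puromycin. The tumour cells are resistant, but your wild-type THP-1 macrophages are not. That concentration is in the range used to kill unmodified THP-1 cells during selection, typically within a few days. Differentiation is unlikely to rescue them, because puromycin blocks translation, which non-dividing cells also need. Dilution when you add the macrophages, binding or inactivation by resistant tumour cells could lower the exposure, but probably not enough to make it harmless, and so small a molecule will penetrate the spheroid.

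Losing just half the macrophages would cancel a twofold gain in entry, and I would expect losses well beyond that. Dead cells will fragment, rinse away or fall outside your intact-cell gate. Any that remain intact could be counted without a viability dye, but are unlikely to make up the deficit. Size matching, isotypes and beads would reveal none of this. If miR-155-5p had no effect at all, you would still see fewer macrophages in that group.

I expect the miR-155-5p spheroids to yield fewer macrophages than controls, possibly almost none, despite their more attractive chemokines. This would falsely suggest that the microRNA suppresses infiltration. Wash out the puromycin before seeding and use identical antibiotic-free medium for both lines through spheroid formation and co-culture. Add a viability dye and an earlier count at about 24 hours, and confirm the drug effect with macrophages alone in each original medium.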